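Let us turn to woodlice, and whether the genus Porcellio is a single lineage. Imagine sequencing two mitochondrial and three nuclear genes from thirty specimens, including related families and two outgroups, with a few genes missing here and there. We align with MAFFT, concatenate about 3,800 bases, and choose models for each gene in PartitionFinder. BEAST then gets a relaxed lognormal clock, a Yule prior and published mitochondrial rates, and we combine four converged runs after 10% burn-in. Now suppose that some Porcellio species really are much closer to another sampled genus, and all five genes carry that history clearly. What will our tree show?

Our tree will show that Porcellio is not a single lineage. The species in question will group with the other genus, most likely with high posterior probability, and the smallest clade containing all our Porcellio will also contain woodlice that bear another name.

We might wonder whether that grouping could come from our choices in BEAST. For this to happen, the sequences would have to be nearly uninformative about those branches, or so biased that the models misread them. Here, however, we have about 3,800 bases, with mitochondrial and nuclear genes clearly supporting the same history. The Yule prior has no preference for which species go together, the relaxed clock accommodates unequal rates, and the published rates mainly set the timescale. These choices can move our dates considerably, but are very unlikely to overturn such a strong branching signal.

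A few missing genes will cost us only a little precision, and our converged runs should agree on the grouping. We will have good grounds for revising the limits of the genus.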